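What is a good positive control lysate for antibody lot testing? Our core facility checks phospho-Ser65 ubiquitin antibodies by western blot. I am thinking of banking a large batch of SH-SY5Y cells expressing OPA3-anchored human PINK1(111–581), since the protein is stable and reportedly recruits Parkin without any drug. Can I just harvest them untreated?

Bank depolarized cells expressing wild-type PINK1 instead. Your proposed lysate could make good antibodies fail. Anchored PINK1 can accumulate heavily without detectable phospho-ubiquitin, and CCCP may not help. The likely reason is that the anchor bypasses the TOM import complex, where PINK1 is activated. Parkin recruitment may be boosted by feedback or high expression, so it does not promise a band.

If you need a fusion, use the HSP60 presequence and retain everything from Ile111, preserving the predicted helix that packs against the C-terminal extension. It will still need depolarization.

Reports on anchoring conflict, and the negative evidence covers just one anchor and cell background, so try a small batch first. In knockout cells, express the anchored fusion, HSP60 fusion, wild type and kinase-inactive D384A at controlled levels. Apply vehicle or 10 µM CCCP for three hours and confirm OPA1 cleavage. With trusted antibodies, measure PINK1, phospho-Ser228 and phospho-ubiquitin, normalizing to mitochondrial loading and then depolarized wild type. If the anchor gives a signal, titrate expression and compare it with recruitment.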